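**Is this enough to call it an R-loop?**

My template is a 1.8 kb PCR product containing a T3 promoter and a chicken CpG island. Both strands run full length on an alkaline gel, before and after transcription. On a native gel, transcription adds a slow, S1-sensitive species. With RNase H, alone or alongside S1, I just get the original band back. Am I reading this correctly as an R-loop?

**Best answer:** Removing RNA erases S1 sensitivity only if the displaced strand pairs with the template again. At a nontemplate nick, that strand can fold on itself instead, so RNase H opens a gap and cleavage rises. Your alkaline gel shows continuous strands, which means there is no such loose flap.

Your ordinary reading is therefore right: the hybrid was digested and the duplex closed. Present the untreated, single-enzyme and double-enzyme lanes beside untranscribed DNA, and report a transcription-dependent, RNase H-sensitive R-loop.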